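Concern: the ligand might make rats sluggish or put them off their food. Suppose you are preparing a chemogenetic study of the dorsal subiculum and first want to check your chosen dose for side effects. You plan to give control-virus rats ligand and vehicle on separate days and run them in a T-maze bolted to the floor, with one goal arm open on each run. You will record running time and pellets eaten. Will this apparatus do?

Yes. A fixed maze causes trouble when the measure is alternation accuracy. Rats with the dorsal subiculum inhibited can alternate normally there, yet show a deficit when the maze is turned between sample and choice. Your measures, however, are speed and consumption, and neither depends on which cues a rat would use to pick an arm. Counterbalance ligand and vehicle days, keep food restriction and time since injection constant, and compare each rat with itself. Run the side-effect check with the maze bolted where it is.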